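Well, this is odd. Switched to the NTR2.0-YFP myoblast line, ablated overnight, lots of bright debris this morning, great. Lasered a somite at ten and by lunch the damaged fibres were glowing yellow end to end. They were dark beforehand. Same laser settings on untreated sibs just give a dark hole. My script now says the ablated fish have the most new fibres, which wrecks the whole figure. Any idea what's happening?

Most likely the damaged fibres are soaking up YFP released by the myoblasts you killed. The laser makes their membranes leaky, so protein could enter, spread along the fibre and be trapped on resealing. Untreated sibs have no released YFP, so they give a dark hole. Two or three hours is too short to build new fibres, so your script is probably counting old, injured ones.

Laser-induced autofluorescence or rapid fusion of surviving myoblasts is much less likely, as either should also show up in the untreated sibs. Still, uptake is an inference from the timing and controls, so check it in your YFP line.

1. Inject red or far-red dextran into the circulation, then laser and image every few minutes. The same pre-existing fibres filling with both labels supports uptake. Include drug-treated non-transgenic sibs to exclude autofluorescence.
2. Try lasering 24 and 48 hours after washout. The glow should weaken as free YFP clears, but check that the myoblasts are still depleted.
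3. Image each fish before injury, at about three hours and then daily. Borrowed label should fade, so at two to three days count only fibres that gained lasting label from about day one or two.

If the glow persists, score EdU-positive nuclei inside fibres, which borrowed YFP cannot mimic.

Your figure may well be salvageable. If you have later stacks of these fish, exclude the early-filling fibres by the same rule in both groups and relabel the lunchtime count as YFP-positive damaged fibres.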